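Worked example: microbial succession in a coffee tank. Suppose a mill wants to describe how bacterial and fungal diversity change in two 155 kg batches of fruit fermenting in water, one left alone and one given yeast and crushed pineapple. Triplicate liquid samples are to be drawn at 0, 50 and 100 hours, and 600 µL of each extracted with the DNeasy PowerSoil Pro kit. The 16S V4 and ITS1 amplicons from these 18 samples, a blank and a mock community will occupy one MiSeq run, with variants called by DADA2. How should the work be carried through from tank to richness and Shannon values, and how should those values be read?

Mix each tank before sampling, freeze the liquid promptly, and extract with bead beating alongside the blank and mock. After sequencing, remove primers and run DADA2 separately for each marker, avoiding fixed-length truncation of ITS1, whose length varies. Remove chimeras and plant or organelle sequences, then check the controls.

Could shallow sequencing hide rarer organisms? A run yielding roughly 10–20 million read pairs across 40 libraries gives a few hundred thousand each. Even after heavy losses, 50,000 reads would sample a variant at 0.1% about 50 times. Anything rare enough to escape contributes little to Shannon diversity, so depth is ample.

Rarefy to a common depth for each marker, calculate both indices, and plot the triplicates against time as subsamples describing each of these two tanks. Read richness as the number of detected variants, and Shannon as reflecting both their number and evenness. A fall in both means the community has narrowed, while falling Shannon with steady richness means a few members have become dominant.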